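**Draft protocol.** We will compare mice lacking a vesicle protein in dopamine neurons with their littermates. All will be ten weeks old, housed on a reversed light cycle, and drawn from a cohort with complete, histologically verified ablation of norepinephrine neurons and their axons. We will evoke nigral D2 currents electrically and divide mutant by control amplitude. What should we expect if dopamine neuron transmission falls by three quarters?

**Comments.** A broad stimulus paired with a narrow deletion can let a bypass disguise the loss. Fungi lacking the sensor for the fungicide fludioxonil, for example, can still respond to very high doses by an unknown route.

Such masking needs a second route to exist. In midbrain slices, it ordinarily comes from norepinephrine axons, which the electrode recruits and whose transmitter adds D2 current, inflating apparent survival. Your animals have no such axons. Expect a ratio near one quarter, and proceed as drafted.

1. Block AMPA, NMDA, GABA-A and GABA-B receptors, and wait at least five minutes after break-in.
2. Stimulate once a minute and average three stable peaks.
3. Average within mice, then across mice, and divide the mutant mean by the control mean.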